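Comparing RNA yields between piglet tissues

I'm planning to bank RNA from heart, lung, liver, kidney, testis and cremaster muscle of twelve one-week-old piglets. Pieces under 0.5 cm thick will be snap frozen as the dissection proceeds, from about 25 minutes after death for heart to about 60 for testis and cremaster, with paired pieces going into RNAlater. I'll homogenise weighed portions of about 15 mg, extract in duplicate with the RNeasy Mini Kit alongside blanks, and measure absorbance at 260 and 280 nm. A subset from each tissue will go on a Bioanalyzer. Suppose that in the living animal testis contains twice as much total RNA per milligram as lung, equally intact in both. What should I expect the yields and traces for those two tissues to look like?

Expect testis to yield about twice as much RNA per milligram as lung, with A260/A280 near 2.0 and similar traces showing sharp 18S and 28S peaks, whether frozen or kept in RNAlater.

Testis does wait up to 35 minutes longer, but to erase a twofold difference, half its RNA would have to become too fragmented to bind the column in that time. Total RNA is mostly ribosomal, and within intact cells in these tissues it degrades over many hours. Some short-lived messages may shift within an hour, but they contribute almost nothing to the mass. The delay might slightly lower the integrity number, while leaving the yield ratio close to 2:1.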